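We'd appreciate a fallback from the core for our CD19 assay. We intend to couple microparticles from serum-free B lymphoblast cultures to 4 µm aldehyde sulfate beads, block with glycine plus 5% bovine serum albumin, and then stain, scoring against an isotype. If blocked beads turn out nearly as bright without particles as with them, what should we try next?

Your probe meets two surfaces, the support and the specimen. Either can hold it without any target, and cleaning up one says nothing about the other. Once the latex is dark, antibody adhering to the particles could still be misread as CD19.

Blocking works for some labs and not others, so do test each antibody on empty blocked beads. If background remains, try staining first, though neither order is proven better. Stain about 15 µg of particle protein in 100 µl for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads overnight at 4°C, and wash at 300 × g. Treat antibody alone identically.

Even pre-stained particles lacking CD19 can read above isotype and empty beads. Whichever order you use, score against equal amounts of identically processed particles from confirmed CD19-negative cells, stained with the same antibody.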